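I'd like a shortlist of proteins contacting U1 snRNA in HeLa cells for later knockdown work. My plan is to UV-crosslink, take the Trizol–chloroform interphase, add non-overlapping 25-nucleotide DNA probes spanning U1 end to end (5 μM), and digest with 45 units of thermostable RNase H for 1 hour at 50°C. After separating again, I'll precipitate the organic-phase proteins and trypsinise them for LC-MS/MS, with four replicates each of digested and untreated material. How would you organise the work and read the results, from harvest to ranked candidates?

A U1 partner must first become crosslinked. UV captures only a small fraction of direct contacts, so many partners leave with the free protein. Free protein trapped at the interphase could later obscure genuine release, but repeated extraction should reduce this background well below the signal from such an abundant RNA.

Digestion leaves a remnant at each crosslink, which could hold the protein at the interphase. That would require enough RNA to offset the partitioning of an entire denatured protein. With excess probes covering all 164 nucleotides, most remnants should be short, making substantial retention unlikely. The modified peptide may escape identification, but the others remain measurable.

Proteins also crosslinked to a second RNA could stay behind, although low crosslinking efficiency makes this uncommon.

The plan should therefore yield a useful shortlist. Irradiate cold, PBS-washed cells, lyse in Trizol and re-extract the interphase about three times. Precipitate, resuspend, DNase-treat and remove the DNase before adding probes. Split each biological replicate, anneal and digest one half, and incubate the other without enzyme. Confirm U1 loss and the survival of U2 by RT-qPCR, then separate, precipitate the organic proteins, trypsinise and run LC-MS/MS. Exclude RNase H and contaminants, and rank by paired enrichment at about 5% FDR, retaining proteins consistently detected only after digestion. Expect U1-70K, U1A and some Sm proteins near the top, with U1C less certain. Prioritise reproducible new candidates for knockdown, remembering that rank reflects crosslinking and detectability as well as occupancy.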